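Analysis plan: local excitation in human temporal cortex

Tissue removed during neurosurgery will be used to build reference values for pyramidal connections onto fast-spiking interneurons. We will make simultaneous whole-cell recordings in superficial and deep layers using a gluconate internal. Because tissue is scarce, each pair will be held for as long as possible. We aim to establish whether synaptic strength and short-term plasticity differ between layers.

Measure untreated drift in each connection type before pooling any sweeps. In rat layer 5A, dialysis of the pyramidal cell appears to increase release without any added chelator, nearly doubling EPSPs, whereas the layer 2/3 equivalent is stable. Recording alone could thus create a laminar difference. Neither pattern can be assumed for human tissue.

1. Log both break-in times. Time spent holding a cell while seeking its partner counts as dialysis.

2. Deliver spike pairs at 10 Hz every 7–10 seconds for about 50 minutes, treating each layer and age group separately. Reject recordings if access resistance shifts by more than 15%.

3. Average first EPSPs in five-sweep bins and divide by the mean of the final ten minutes. Identify when the curve levels off.

4. Within each pair, compare the first and last ten minutes for failure fraction and paired-pulse ratio, defined as mean EPSP2 divided by mean EPSP1. Rising amplitude with declines in both suggests increased release. Inspect initially unreliable connections, since reliable ones have few failures to lose.

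5. Locate any drift by exchanging partners, because postsynaptic changes can also affect those measures. Hold an interneuron for at least 45 minutes, then patch a fresh connected pyramidal cell. In other recordings, retain the pyramidal cell and exchange the interneuron. The replacement that restarts the drift identifies the likely source. The rat evidence on this point is sparse and the responsible factor unknown, so both directions are needed. Postsynaptic spermine is unlikely to cure presynaptic drift.

6. Align recordings to the responsible cell's break-in. Once the measured settling time has passed, take 50–100 sweeps and verify that they are flat.

7. Tabulate early and plateau values separately, comparing layers at matched dialysis times. Treat early values as the likelier reflection of intact synapses, and state whether each laminar difference holds in both windows.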